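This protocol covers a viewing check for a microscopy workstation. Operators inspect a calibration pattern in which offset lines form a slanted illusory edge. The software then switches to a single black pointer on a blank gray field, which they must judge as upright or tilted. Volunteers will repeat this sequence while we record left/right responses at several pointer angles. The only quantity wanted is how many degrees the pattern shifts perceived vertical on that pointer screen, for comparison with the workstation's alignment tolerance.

Use the blank gray field. When the aim is to find out whether an illusory contour transfers to real bars at all, gray can hide transfer, and the bar should be tested among lines resembling the inducers. Here the question concerns only a pointer on a blank field. Any weakening caused by the change of screen is part of what operators experience, so it belongs in the measurement.

1. Reproduce the workstation's pattern, pointer, gray level and viewing distance. The estimate has to apply to the displays that operators use.
2. Before showing the pattern, collect left/right judgments at pointer angles on both sides of vertical, in random order. People have small biases of their own, which must not be attributed to the pattern.
3. Show the pattern for the usual inspection time, and repeat it before each adapted trial. The aftereffect depends on exposure and fades afterward.
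4. Present the pointer on blank gray after the software's normal delay, using the same angles and duration as at baseline. This keeps the two sets of judgments comparable.
5. If the pattern can slant either way, run the directions in separate, counterbalanced blocks with rests between them. This limits carryover and order effects.
6. Fit a psychometric curve to each volunteer's baseline and adapted responses. The angle that gives 50% rightward responses is the point of subjective vertical.
7. Subtract the baseline value from the adapted value, aligning signs across slant directions. Report the mean shift and its confidence interval in degrees, since those are the units of the tolerance.
8. Compare the interval with the tolerance. If it lies wholly within tolerance, keep the present screen sequence. If it lies wholly outside, add a pause before the pointer and measure again. If it straddles the limit, collect more data on the same gray screen.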